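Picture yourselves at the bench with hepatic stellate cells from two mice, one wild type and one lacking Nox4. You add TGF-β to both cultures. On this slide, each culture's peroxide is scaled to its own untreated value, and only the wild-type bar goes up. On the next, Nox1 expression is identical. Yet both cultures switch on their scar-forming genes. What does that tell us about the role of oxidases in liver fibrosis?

It tells us little until we undo that scaling. The knockout could be making more peroxide at rest, because NOX1 can carry production at unchanged expression while the shared subunit p22phox increases. So begin by comparing all four groups as H₂O₂ per milligram of protein per hour. A high, unresponsive knockout suggests another source. Measure the partner subunits, especially p22phox. Then briefly remove NOX1 with siRNA and ask whether peroxide and gene induction both drop. Not every laboratory sees this compensation, so test for it before you interpret your own cultures.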